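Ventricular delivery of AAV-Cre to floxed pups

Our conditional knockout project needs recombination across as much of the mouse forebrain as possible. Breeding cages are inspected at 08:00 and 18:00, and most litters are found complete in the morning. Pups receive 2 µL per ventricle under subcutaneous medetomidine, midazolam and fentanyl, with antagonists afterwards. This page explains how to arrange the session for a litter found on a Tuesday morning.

The anaesthetic mixture decides the date. Given before about 48 hours of age, it can be expected to kill the pups 12-24 hours later, even though they wake normally.

1. Book Thursday between 14:00 and 20:00. This is 54-60 hours after the latest possible birth, leaving a margin above 48 hours. Wednesday is no safer than Tuesday.
2. Inspect the litter, because one already losing pups may fail regardless.
3. With veterinary agreement, give medetomidine 0.5, midazolam 5 and fentanyl 0.05 mg/kg in a total of 2.5 µL/g. Allow 5-10 minutes so that anaesthesia is deep before injecting.
4. Within 30 minutes of induction, give atipamezole 2.5, flumazenil 0.5 and naloxone 1.2 mg/kg. Supply other pain relief, because naloxone cancels fentanyl's.
5. Keep pups warm and inspect breathing, colour and milk spots repeatedly for 24 hours, overnight included, then daily. Waking does not establish survival.
6. Start with a few pups and compare them with untreated siblings for a full day, since the age limit is only approximate.
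7. Assess recombination histologically. Improve poor coverage through capsid, titre or sites, because going earlier requires another approved anaesthetic.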